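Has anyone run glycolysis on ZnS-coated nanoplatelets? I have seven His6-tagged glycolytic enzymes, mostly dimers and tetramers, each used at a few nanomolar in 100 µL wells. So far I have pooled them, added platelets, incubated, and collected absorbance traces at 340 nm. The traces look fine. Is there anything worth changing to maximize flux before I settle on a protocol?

**Best answer:** Put the platelets in buffer first, then introduce the enzymes singly, in the order glycolysis uses them. Mix gently and allow 10 minutes each. Expect this to outrun pooling, with backward addition slowest of all. The tags stick fast, so arrival order probably sets who sits beside whom.

Also try supplying one seventh of the particles before each enzyme, with additions 10 minutes apart. That helps further on quantum dots but is unproven on platelets. Not every lab sees gains, so run both beside your pooled preparation, unshaken and in triplicate, at equal concentrations.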